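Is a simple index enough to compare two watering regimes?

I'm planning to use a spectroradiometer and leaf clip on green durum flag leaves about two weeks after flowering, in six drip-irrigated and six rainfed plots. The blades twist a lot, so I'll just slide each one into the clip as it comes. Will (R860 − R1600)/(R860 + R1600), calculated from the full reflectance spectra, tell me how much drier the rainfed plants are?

Taking twisted blades as they come means you will scan a mixture of upper and lower faces. The lower face reads wetter on that index, perhaps because the faces differ in structure or composition, so an uneven mixture can pass for a watering effect. The index itself is sensitive and worth keeping on one face. If you ever end up with mixed scans, fit PROSPECT 5 and compare equivalent water thickness, which separates the regimes with no detectable face effect. For your twelve plots, untwist each blade, scan its upper face and log that.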